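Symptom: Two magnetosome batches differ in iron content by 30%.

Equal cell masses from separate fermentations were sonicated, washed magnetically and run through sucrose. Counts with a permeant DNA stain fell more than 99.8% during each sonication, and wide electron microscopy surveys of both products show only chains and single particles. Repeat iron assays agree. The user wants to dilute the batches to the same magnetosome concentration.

Iron in such preparations comes from whatever magnetic material survives purification. When lysis is incomplete, that can include whole cells, whose crystals and abundant other iron inflate the apparent yield. Here, fewer than 0.2% of cells remained intact and none appear in either product. They could add less than 1% to the reading, which cannot explain a 30% difference.

Accept total iron as the measure of magnetosome mass and dilute as usual. For each batch, the final volume equals the starting volume multiplied by the measured concentration and divided by the target concentration.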